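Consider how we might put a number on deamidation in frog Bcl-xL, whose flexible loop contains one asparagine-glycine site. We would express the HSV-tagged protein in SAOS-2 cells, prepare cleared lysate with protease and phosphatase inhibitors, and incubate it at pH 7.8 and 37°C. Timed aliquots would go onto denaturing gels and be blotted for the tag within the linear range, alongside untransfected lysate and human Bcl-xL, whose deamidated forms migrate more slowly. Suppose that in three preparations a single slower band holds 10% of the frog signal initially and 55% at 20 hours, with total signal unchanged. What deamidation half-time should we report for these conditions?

Let's start with what is being used up. With one susceptible site, we expect the unmodified protein to disappear by roughly first-order kinetics. It makes up 90% of the signal initially and 45% at 20 hours, so it has halved. The 10% already shifted simply sets our starting point, and the constant total argues against selective loss of either form.

Before we call that deamidation, we should ask whether 20 hours in warm, mildly alkaline lysate could produce a slower band some other way. Phosphorylation is the best candidate, since it can retard Bcl-xL and we have inhibited phosphatases. But a cleared lysate without an energy supply runs down its ATP, making sustained phosphorylation unlikely. Proteolysis would usually give faster bands or lose the tag, ubiquitin would give a much larger step, and disulfides would not survive ordinary reducing sample buffer. To change our estimate materially, one of these would have to supply a sizeable share of a single discrete band in all three preparations.

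Deamidation, meanwhile, needs no enzyme or cofactor. Asparagine-glycine in a flexible segment is the most susceptible sequence, with a half-time of roughly a day under conditions like ours. One site fits one shifted band, and the human protein provides a reference for that kind of shift. An asparagine-to-alanine mutant would confirm the site, but we have little reason to favour another reaction.

We might also wonder whether the lysate's isoaspartyl repair enzyme could reverse the change. It promotes conversion of isoaspartate to aspartate and never restores asparagine, so it does not refill our starting pool.

So we take k = ln(0.90/0.45)/20 hours, or about 0.035 per hour, and report an apparent deamidation half-time of about 20 hours in lysate at pH 7.8 and 37°C, using the intermediate aliquots to refine the fit.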